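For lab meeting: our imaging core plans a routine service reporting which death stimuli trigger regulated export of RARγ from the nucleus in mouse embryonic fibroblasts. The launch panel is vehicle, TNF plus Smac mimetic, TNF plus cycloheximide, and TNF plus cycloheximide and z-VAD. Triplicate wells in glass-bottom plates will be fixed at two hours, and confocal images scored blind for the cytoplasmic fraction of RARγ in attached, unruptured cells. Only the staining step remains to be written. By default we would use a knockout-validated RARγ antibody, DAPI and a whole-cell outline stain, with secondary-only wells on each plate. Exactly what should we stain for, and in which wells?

I need the stain to support a claim of regulated export, although what I measure is cytoplasmic RARγ. Knockout validation and secondary-only wells deal with specificity and background. DAPI and the outline stain define the compartments, and confocal sectioning should cope with moderate shrinkage.

My difficulty is that an attached, unruptured cell can still have a leaky nucleus. Caspases cleave nuclear pore components and compromise the barrier well before the plasma membrane fails. TNF with cycloheximide or Smac mimetic can activate them within two hours in sensitive fibroblasts, so RARγ could escape passively and give a specific, reproducible signal that I would misreport as export.

The z-VAD arm doesn't settle this. Losing the signal would fit either caspase-dependent export or caspase-dependent leakage, and keeping it would be ambiguous because z-VAD can divert these cells into necroptosis. Excluding condensed nuclei by DAPI would miss early leakage.

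I therefore need evidence of nuclear retention in each scored cell. Histones and lamins can stay put when the barrier fails, while HMGB1 is itself actively released and binds apoptotic chromatin. A soluble, inert protein near RARγ's roughly 50 kDa is a better test. Tandem GFP with a nuclear localization signal fits, and would also reveal failed import. It requires a stable line, a reasonable one-time cost for a routine service. Leptomycin B would test only one export route and would not tell me which nuclei were intact.

The default stain runs a real risk of reporting nuclear damage as export. I would use the reporter line and stain for RARγ, DNA, the cell outline and nuclear GFP in every experimental well of all four conditions, including vehicle, keeping the secondary-only wells on each plate. I would report export only where RARγ moves out while GFP stays nuclear, and list cells that lose both separately as uninterpretable.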